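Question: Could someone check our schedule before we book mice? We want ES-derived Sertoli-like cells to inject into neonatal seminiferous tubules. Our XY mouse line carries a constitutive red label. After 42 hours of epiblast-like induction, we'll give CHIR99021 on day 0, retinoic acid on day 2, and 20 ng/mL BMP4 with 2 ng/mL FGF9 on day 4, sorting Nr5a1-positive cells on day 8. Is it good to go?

Best answer: Telling donor from host is the common headache, and your red label solves it. The weak spot is the assumption that genotype will decide fate in cells that have already been steered from outside. An imposed signal can override what cells would otherwise do, and its influence need not stop when the dosing does.

With CHIR99021 you impose WNT activity, which points toward ovary. Nobody has established that its persistence is responsible, but XY cells on your schedule become Foxl2-high and Amh-poor. You'd inject the wrong cell type, and might blame the grafting after weeks of culture.

Change one thing before booking: put the WNT inhibitor IWR1 into the day-4 medium at 20 μM. Your early CHIR99021 and your BMP4 and FGF9 doses are right. There's no need to counter BMP as well, pro-ovarian though it is in embryos. Choose 10% KSR if you can. This gives Sertoli-like cells by about day 8 that can support spermatid formation, although that functional evidence comes from one line. Inject the Nr5a1-high, PDGFRα-negative population, also gating on high Sox9 if your line has a reporter for it, or otherwise staining a sample for SOX9 and AMH.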